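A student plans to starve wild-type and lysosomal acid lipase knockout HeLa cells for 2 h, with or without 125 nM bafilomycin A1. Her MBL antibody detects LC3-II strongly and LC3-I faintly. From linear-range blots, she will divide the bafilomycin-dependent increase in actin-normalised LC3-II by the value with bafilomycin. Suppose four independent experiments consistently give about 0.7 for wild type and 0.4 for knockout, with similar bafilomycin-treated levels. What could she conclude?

The calculation is easiest to follow with the bafilomycin-treated level set to 1 in both lines. Untreated LC3-II is then about 0.3 in wild type and 0.6 in the knockout, and the amounts protected by bafilomycin are 0.7 and 0.4. Because the denominators are similar, the ratios reflect a real difference in the increments, with the knockout at roughly 57% of wild type.

The faint LC3-I signal might seem to distort this, but LC3-I never enters the calculation. Every term is the same LC3-II species, detected by the same antibody within its linear range, so detection efficiency cancels. Antibody preference would matter for an LC3-II/LC3-I ratio. Here it would have to differ between genotypes for the same molecule, and there is no reason to expect that.

Incomplete inhibition is another possibility. However, 125 nM bafilomycin is well above the low nanomolar concentrations that inhibit the proton pump, and lysosomes lose acidity over roughly tens of minutes or less, against a 120-minute incubation. That lag slightly understates turnover in both lines and would hardly explain a doubling of untreated LC3-II in one.

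The supply of LC3 could also run low during starvation with bafilomycin, making both lines approach a common ceiling. This limits how firmly similar treated levels establish identical formation rates. It would not remove the central observation, however: with lysosomes left active, wild type holds LC3-II at 30% of the blocked level, while the knockout retains 60%. Two hours is a reasonably short window, and nothing given indicates a plateau.

She could conclude that the knockout cells have reduced, but not abolished, bafilomycin-sensitive LC3-II turnover during starvation, roughly 40% below wild type in this assay. Higher untreated levels with similar blocked levels favour impaired clearance over reduced autophagosome formation. The blots do not distinguish defective fusion from slower digestion within lysosomes.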